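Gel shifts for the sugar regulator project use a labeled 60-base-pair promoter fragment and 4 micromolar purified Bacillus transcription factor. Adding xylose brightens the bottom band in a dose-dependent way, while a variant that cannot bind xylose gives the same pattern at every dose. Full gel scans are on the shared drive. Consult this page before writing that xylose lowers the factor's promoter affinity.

1. Quantify free probe, discrete complex, wells, and smear against the DNA-only lane's total. The shortfall from 1 reveals lost material.

2. Check what falls as free probe rises. Falling complex suggests release, whereas steady complex with shrinking well or missing signal suggests that xylose prevents precipitation.

3. Do not rely on the variant, because both effects require xylose binding.

4. Spin out precipitate, confirm that little material is lost, and measure Kd in solution without ligand, with saturating xylose, and with a nonbinding analogue. Claim release only if xylose's increase clearly exceeds replicate uncertainty and the analogue's effect.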